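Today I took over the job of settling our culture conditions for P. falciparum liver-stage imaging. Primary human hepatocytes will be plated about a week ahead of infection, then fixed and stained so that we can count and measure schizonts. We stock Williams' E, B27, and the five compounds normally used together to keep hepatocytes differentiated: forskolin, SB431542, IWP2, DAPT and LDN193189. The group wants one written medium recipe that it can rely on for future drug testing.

Using all five would be easy, but it would mean choosing for the host when my readout is the parasite. I should expect that mixture to do no better than B27 alone, and probably to give fewer, smaller schizonts. Three components help individually, yet their benefits do not survive in the full cocktail, for reasons that remain unresolved. Each addition therefore has to earn its place.

1. My baseline will be serum-free Williams' E with B27, which postpones the loss of permissiveness by roughly a week. Simply omitting serum would achieve little.

2. I will test additives separately. IWP2 at 0.5 µM is for size, DNA content and MSP1, SB431542 at 10 µM is for counts and MSP1, and DAPT at 5 µM is for counts and size. Forskolin and LDN193189 offer no clear benefit.

3. Dosing will begin the day after plating, with fresh medium daily, and resume after the three-hour inoculation. I must not return infected wells to conventional serum medium, where the IWP2 gain is lost.

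4. Every mixture, including the full five, will run beside the baseline and its best lone ingredient, with donor and sporozoite batch held constant. Unless it beats both, it stays out of the recipe. This is the rule that matters most.

5. I will image five and seven days after infection, because size differences are not apparent on day three. Counts, HSP70 area, DAPI and MSP1 get separate scores, and host nuclei will reveal cell loss. I will measure about 100 schizonts per well and compare medians over at least three independent experiments.

6. To check Wnt dependence, I will include the activator CHIR99021 at 3 µM. It should reduce day-five size while leaving counts unchanged.

The IWP2 effect holds across strains, but support for the other expectations is thinner and mostly from day five. Smaller combinations are untested, and direct effects on the parasite remain possible. I will base the recipe on our own plates and recheck it before anyone uses it with freshly plated cells, co-cultures, cell lines or another Plasmodium species.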